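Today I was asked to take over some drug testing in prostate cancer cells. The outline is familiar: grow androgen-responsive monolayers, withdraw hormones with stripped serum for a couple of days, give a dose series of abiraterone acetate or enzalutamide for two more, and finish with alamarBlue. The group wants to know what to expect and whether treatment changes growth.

What will I actually be measuring? The dye reports the total reducing activity in a well, and these drugs seem to increase what each cell contributes. I should warn the group that fluorescence may well go up with dose, even though DNA and ATP barely move or edge down. Calling that proliferation would be a mistake.

Would my usual controls catch it? A drug-and-dye blank has no cells to respond, and a standard curve of untreated cells has no drug. Both could look perfect.

So I need DNA as my main endpoint, with matched wells for ATP and alamarBlue at each concentration, all within their linear ranges. I will subtract backgrounds and scale everything to the stripped-serum vehicle, since hormone withdrawal lowers all three readouts by itself. Dividing relative fluorescence by relative DNA gives me R, and 100 × (R − 1) is the percentage overestimate.

This behaviour is documented only narrowly, so I will repeat the work independently. If R remains above one, I will write "more reducing activity per unit DNA".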